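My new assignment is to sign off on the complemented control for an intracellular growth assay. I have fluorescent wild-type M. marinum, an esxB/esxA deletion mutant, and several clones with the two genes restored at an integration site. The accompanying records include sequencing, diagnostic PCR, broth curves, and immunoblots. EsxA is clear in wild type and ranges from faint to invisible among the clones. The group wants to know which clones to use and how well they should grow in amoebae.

Ranking by band strength is tempting, but I would be treating the antibody's detection limit as the bacterium's requirement. Growth apparently needs so little EsxA that a clone with no band can match wild type. Calling it mutant-like could make my forecast wrong by nearly the entire difference between the controls.

I will exclude clones only for faulty integration, insert mutations, an intact native locus, or poor broth growth. From the remainder, I will name two or three in advance, tentatively predict near-normal growth, and report every one. The blots will serve as a separate record of expression.

Because this prediction rests on little direct evidence, I need at least three independent infections with both controls and comparable starting loads. I will track fluorescence at 25°C and use fold change at 72 hours to compute (complement − mutant)/(wild type − mutant). I can sign off when that fraction repeatedly comes close to one. If it stays near zero, I will examine the envelope lipid PDIM by thin-layer chromatography before blaming expression.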